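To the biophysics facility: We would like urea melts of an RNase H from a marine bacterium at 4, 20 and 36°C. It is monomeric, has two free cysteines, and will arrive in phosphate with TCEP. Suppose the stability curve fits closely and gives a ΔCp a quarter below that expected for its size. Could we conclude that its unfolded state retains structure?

Not yet. Your design assumes a curve shape without leaving any data over to test it, and behaviour missing from an equation tends to resurface as a shifted parameter. Polymerase kinetics offers an example: a neat one-site curve can understate nucleotide affinity, possibly because an unmodelled second nucleotide speeds the reaction.

For you, the assumption is two-state unfolding down to 4°C. An anomalously high ΔG there would reduce the curvature, and hence ΔCp, mimicking residual structure.

That bias occurs in wild-type E. coli RNase H, whose apparent ΔG plateaus below 15°C. The effect is unexplained, requires one cysteine and resists TCEP. Your cysteines may be harmless, so this is only a suspicion, but test it on your exact construct, since a cysteine-free substitute could miss it. Let us run duplicates at 4, 10, 15, 20, 25, 30 and 36°C, equilibrating cold samples overnight. If a plateau is responsible, ΔCp should rise and then settle as we drop the coldest points. We would fit only above any systematic deviation, and otherwise keep everything.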